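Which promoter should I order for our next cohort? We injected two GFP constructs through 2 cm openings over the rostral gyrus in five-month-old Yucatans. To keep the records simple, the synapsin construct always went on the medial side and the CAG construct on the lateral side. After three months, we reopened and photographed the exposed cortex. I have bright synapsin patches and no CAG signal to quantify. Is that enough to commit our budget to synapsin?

Not yet, because you may never have imaged the CAG sites. As these pigs grow, skull remodeling can bury the lateral cortex of an opening within 1–3.5 months while leaving the medial cortex visible. Your layout would then favor synapsin even if both constructs worked equally well.

Find each CAG site by its vessels, using any surgical photographs or sketches. If those vessels run under the lateral rim, extend the craniotomy there, resecure any protective disk, and check fluorescence. If the brains are already collected, section that region. Score a site as negative only after examining the injected tissue, and otherwise call it unobserved. Then compare the promoters using the same imaging method.

If you must repeat the experiment, put both constructs in the medial half, one in front of the other, and alternate their order between pigs. Keep clear of the sagittal sinus and its veins, and leave space for the objective. Support for this offset is only qualitative, so log site-to-rim distances at both surgeries. Hold the order until you have seen both sets of sites.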